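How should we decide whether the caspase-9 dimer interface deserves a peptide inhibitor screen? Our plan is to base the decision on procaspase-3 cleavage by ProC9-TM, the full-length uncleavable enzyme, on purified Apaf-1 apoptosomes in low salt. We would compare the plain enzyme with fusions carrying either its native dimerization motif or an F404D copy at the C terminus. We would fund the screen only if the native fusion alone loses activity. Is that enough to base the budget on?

That rule would cancel your screen for the wrong reason. Both fusions will lose activity. F404D disables the interface when it sits within caspase-9, but as part of a tethered motif it still gives complete inhibition of ProC9-TM on apoptosomes. You would be tempted to conclude that any extension kills the enzyme.

That conclusion is false, because a tail with the motif's residues scrambled leaves cleavage at the level of the plain enzyme. Build your decision around that comparison:

1. Reorder the five native residues without changing their composition.
2. Attach them through the linker used for the native tail. Six flexible glycine and serine residues work.
3. Assay plain, native-tail and scrambled-tail ProC9-TM together at 100 nM each, using your own apoptosomes and buffer.

This tells you whether the tethered motif inhibits in a sequence-dependent way. Whether free peptides can do the same is a question for the screen itself.

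Take F404D out of the funding rule, and release the money if the native tail inhibits while the scramble matches the plain enzyme.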